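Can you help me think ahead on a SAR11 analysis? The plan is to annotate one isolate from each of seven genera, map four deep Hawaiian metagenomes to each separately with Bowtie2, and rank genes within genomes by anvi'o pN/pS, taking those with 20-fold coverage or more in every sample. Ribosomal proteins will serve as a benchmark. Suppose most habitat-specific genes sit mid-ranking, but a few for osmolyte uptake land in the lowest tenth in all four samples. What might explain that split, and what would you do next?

Habitat-specific genes may be carried by only part of a population, so their coverage can differ from that of core genes, and lower coverage hides rare variants. To create your split, though, depth would have to remove nonsynonymous variants much more than synonymous ones, specifically in these transporters. Both counts come from the same reads, so depth largely cancels in the ratio. Nonsynonymous variants do tend to be rarer, but your 20-fold floor captures the common variants, which are plentiful in SAR11. Depth is unlikely to move a gene from mid-ranking to the lowest tenth in all four samples.

The likeliest explanation is stronger purifying selection on the uptake genes. Compounds such as glycine betaine, taurine and DMSP supply SAR11 with carbon, energy and nitrogen or reduced sulphur, and some also serve in osmotic balance. Capturing them at nanomolar concentrations demands precise binding and transport, leaving little room for amino acid changes. The mid-ranking genes are probably under ordinary constraint, perhaps because they are needed intermittently or tolerate more substitutions. Low pN/pS indicates constraint, which alone doesn't establish that a gene drove habitat adaptation.

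Next, I would compare these genes with your ribosomal benchmark and with other transporters, subunit for subunit, to see whether osmolyte uptake stands out from transport generally. Then see whether operon partners and orthologues in other genera also rank low, map variants onto predicted binding sites, and test the predicted substrates in uptake or growth assays with your isolates.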